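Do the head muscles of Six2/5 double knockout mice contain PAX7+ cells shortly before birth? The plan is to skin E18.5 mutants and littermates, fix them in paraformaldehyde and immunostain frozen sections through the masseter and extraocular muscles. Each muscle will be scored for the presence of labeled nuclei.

The usual approach is to stain after citrate retrieval and let a well-stained littermate vouch for the protocol. Its flaw is that the littermate only proves that littermate cells can be detected. We can work out when that matters from how a count arises.

A nucleus is scored when it contains PAX7 and binds enough antibody to rise above background. Leaving false positives aside, we have:

cells counted = cells present × fraction detected.

It follows that the ratio of mutant to control counts equals the true ratio only when the fraction detected is the same in both. A zero can come from either factor.

Informal experience suggests that the fractions do differ in briefly fixed, skin-on E14.5 Six1/2/4/5 quadruple knockouts, where cold acetone uncovers cells that citrate misses. For that tissue, one would compare citrate, acetone and the two combined before counting.

These fetuses, however, lack only Six2 and Six5. Citrate detects PAX7 in that genotype, so the ordinary procedure applies, and each step follows from the equation.

1. Handling can change the fraction detected, so skin all fetuses alike and fix them in 4% paraformaldehyde for 30 minutes at room temperature.
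2. The number present depends on the tissue sampled, so cut 10–12 µm cryosections at one thickness and at matching levels of the head.
3. Fixation can mask the antigen, so heat the slides in pH 6 citrate at 95°C for 15 minutes and cool them for 20 minutes.
4. Detection needs antibody access and low background, so block in 0.5% Triton with 5% horse serum before applying the PAX7 antibody, the secondary and a nuclear stain.
5. The equation assumes no false positives, so accept only nuclear signal that is missing from no-primary sections.

Use citrate for the double knockouts and their littermates, and score the head muscles as usual.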